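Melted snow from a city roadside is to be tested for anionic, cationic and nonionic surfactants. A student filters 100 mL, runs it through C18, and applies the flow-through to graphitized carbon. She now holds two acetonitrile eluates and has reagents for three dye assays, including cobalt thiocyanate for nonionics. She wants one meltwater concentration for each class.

**Question 1. Why should she resist pouring the eluates together?**

The sorbents have done some useful sorting, with anionics mostly in the C18 eluate and cationics mostly in the carbon eluate. Once mixed, anionics can conceal much or all of the cationic content. Cationics also count falsely toward nonionics, adding very roughly half at equal concentrations.

**Question 2. How does she obtain her three concentrations?**

She dries each eluate alone and dissolves it in a measured 4 mL of water. Because the sorting is imperfect, each extract gets all three assays. She subtracts the appropriate cartridge blank from each absorbance, divides by the calibration slope, and multiplies by any additional dilution. Each class's meltwater concentration is (4 × C_C18 + 4 × C_carbon)/100.

**Question 3. If neither extract shows cationics, are they absent?**

She cannot yet say, since leftover anionics or extraction losses could hide them. Experience with this procedure covers few surfactants and may not transfer to snow. She should check masking by spiking extract replicates with a cationic standard, and check losses by extracting a mixed standard.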